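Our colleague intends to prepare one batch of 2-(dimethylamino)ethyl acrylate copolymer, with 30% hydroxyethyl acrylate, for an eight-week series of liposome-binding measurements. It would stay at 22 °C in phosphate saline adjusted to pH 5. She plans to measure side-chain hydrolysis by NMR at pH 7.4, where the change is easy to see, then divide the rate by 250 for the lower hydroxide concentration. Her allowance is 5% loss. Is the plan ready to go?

The divisor of 250 is the weak point. Moving this copolymer from pH 7.4 to 5 slows hydrolysis only about tenfold, so her allowance will last roughly three days. She should measure the initial rate constant k1 at pH 5, since later slowing makes long averages too optimistic, and calculate the hold as −ln(0.95)/k1. She should then age a sample for that time, shortening the hold unless NMR shows under 3% loss, which leaves room for measurement error. The series needs fresh batches every few days.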